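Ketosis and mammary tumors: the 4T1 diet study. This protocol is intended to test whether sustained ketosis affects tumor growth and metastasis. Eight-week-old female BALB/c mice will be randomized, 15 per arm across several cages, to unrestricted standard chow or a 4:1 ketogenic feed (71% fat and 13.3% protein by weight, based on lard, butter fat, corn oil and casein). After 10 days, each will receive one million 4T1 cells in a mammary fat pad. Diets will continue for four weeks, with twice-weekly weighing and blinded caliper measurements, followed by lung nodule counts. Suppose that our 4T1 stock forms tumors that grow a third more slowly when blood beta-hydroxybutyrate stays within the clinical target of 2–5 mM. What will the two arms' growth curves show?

Calipers respond to tumor bulk, and the assumed slowing depends on blood beta-hydroxybutyrate staying at 2–5 mM. So I need to ask whether this feed will hold a mouse there for four weeks.

The 4:1 ratio comes from treating children, and mice generally reach lower ketone levels on such diets unless protein or calories are tightly restricted. This recipe implies about 4.5% carbohydrate by weight, and I calculate that protein supplies roughly 7–8% of its energy. That is low, but above the roughly 5% in the most strongly ketogenic mouse feeds. With unrestricted eating, amino acids and glycerol can support considerable glucose production. My rough expectation is 0.5–1.5 mM, perhaps with a higher early peak that fades as the mice adapt. The ten-day lead-in could use up that peak before the tumors are implanted. That shortfall is large enough to remove the very condition under which our stock slows.

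Could anything else move the caliper reading? Poor intake of an unfamiliar feed could slow growth, while extra fat around the gland could slightly inflate small measurements. Weighing would flag substantial undernutrition, and surrounding fat should matter little once 4T1 tumors are large. Neither measurement tells me whether the mice are in ketosis, though. If ketosis had no effect at all, I would see overlapping curves, and I would see the same if it worked but was never sustained.

I therefore expect the two curves to run close together, with any gap well short of the one-third slowing, inviting a false conclusion that ketosis does nothing. I would first pilot the feed in female BALB/c mice for the full 38 days, measuring blood beta-hydroxybutyrate at a consistent time without fasting. If it falls short, I would adjust the formulation or add a ketone ester, use a control diet matched for protein per calorie, and confirm 2–5 mM twice weekly throughout the tumor study.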